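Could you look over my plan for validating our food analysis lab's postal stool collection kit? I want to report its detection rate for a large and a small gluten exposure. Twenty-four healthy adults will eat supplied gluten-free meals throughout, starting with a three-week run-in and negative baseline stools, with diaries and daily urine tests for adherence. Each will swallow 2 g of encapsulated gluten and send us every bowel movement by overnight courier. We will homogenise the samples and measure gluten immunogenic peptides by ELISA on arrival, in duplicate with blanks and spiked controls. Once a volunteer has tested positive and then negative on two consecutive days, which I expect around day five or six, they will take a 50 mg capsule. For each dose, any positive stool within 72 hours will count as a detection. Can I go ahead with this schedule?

Your second dose is forty times smaller than your first, so a residue of just 2.5% of the large dose would match the whole of the small one. The ELISA cannot tell which capsule a peptide came from, which makes it important to ask what else could produce a positive in that second window.

Stray dietary gluten is the obvious candidate, but supplied meals, the run-in, negative baselines and urine checks cover it about as well as you can. Blanks and spikes address assay error, and homogenising deals with patchiness within a stool. Some peptide may be lost in the post, but that belongs in the performance of a postal kit.

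What remains is carryover. Two negative days show that those stools were below the cutoff, which does not mean the bowel is clear. The colon mixes and empties unevenly, so someone with slow transit could test negative and then positive again without eating more gluten. Even a residue below the cutoff could add to the 50 mg and push it over. You would be dosing around day five or six, just when that tail is plausible, and counting any single positive as success. I would expect this to inflate the small-dose detection rate. I cannot say by how much, and your data would not tell you afterwards either.

Your rule also requires a positive before anyone moves on. Anyone in whom the kit misses 2 g never gets the small dose, which could flatter that result further, though I expect few such people.

So please reverse the order before you go ahead. Give the 50 mg straight after the run-in and negative baselines, when you have the best reason to believe the gut is clear. Then give everyone the 2 g after a fixed two weeks on the supplied meals, whatever their first result, with a fresh baseline stool beforehand. Any remnant of the small dose should be negligible beside the large one, and I am confident both rates will then be interpretable.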